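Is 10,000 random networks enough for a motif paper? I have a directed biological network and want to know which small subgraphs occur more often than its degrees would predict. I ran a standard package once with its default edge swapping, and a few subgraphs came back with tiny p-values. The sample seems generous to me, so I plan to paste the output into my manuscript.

The number alone cannot tell you. Each network is normally a modification of the last, and the sampler can linger among similar ones. That tends to understate the null variation, so an overwhelming result may turn marginal with a new seed.

Launch four or more separately seeded runs, keep every network's counts, and compare the histograms, means, standard deviations and conclusions. If they differ, use more swaps before and between samples. If that fails, say significance is unresolved. Nobody knows how common this trouble is, so your own reruns are the check.

Also look up whether the package tests counts or concentrations, meaning counts divided by all connected subgraphs of that size. Swapping moves that total, so the two can point in opposite directions. Settle on one beforehand and show both.

For the manuscript, use p = (b + 1)/(N + 1), where b of N random networks reach or exceed your value, with a Bonferroni correction for all subgraphs tested. Include the settings, fold enrichment and range over runs.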